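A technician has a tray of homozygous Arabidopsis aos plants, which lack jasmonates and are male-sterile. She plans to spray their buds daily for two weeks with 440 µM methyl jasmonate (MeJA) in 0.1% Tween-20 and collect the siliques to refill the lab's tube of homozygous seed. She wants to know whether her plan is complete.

1. When is MeJA an inadequate positive control for aos rescue?

It is inadequate when a conjugate is being judged. Even the active hormone, jasmonoyl-isoleucine (JA-Ile), essentially fails as a homemade spray, so a candidate's failure is inconclusive unless identically delivered JA-Ile rescues reproducibly.

2. Does this tray need a JA-Ile group?

It does not. She only wants seed and is drawing no conclusion about any conjugate.

3. What should she do?

Her MeJA recipe reliably restores aos fertility, so she should spray as planned and harvest the ripe siliques.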